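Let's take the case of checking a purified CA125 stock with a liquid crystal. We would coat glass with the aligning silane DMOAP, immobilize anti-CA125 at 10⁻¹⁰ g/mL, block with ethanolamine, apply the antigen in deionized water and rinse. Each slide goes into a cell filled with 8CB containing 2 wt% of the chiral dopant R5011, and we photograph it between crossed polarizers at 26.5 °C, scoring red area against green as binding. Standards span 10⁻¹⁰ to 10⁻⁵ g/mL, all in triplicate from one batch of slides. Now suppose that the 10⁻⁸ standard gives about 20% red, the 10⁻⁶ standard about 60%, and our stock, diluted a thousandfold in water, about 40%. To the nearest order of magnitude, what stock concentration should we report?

Your 40% lies halfway between the two standards, so interpolating against log concentration puts the diluted sample near 10⁻⁷ g/mL.

The antibody is itself a protein and could disturb the alignment, but at 10⁻¹⁰ g/mL a typical droplet supplies only about a picogram, far short of a monolayer. It is also the same on every slide. Its contribution can hardly exceed the 20% seen in your lower standard, and it cannot explain the rise to 40% or 60%.

This kind of readout responds to surface protein generally, so calibration with pure antigen relies on the unknown being similarly clean. That would be a concern with serum or a stock containing added carrier albumin. Yours is purified, diluted a thousandfold in water and rinsed like the standards, so residual salts or minor impurities are unlikely to cause a tenfold error.

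Multiplying by the dilution, report about 10⁻⁴ g/mL, or 0.1 mg/mL, as an order-of-magnitude estimate.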